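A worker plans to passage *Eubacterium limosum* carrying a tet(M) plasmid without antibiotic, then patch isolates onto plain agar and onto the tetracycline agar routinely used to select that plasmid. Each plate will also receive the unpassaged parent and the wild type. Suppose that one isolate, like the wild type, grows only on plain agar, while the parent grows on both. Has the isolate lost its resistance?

The verdict rests on a single drug and medium. Such evidence is weak when the combination has never been shown to reveal the gene's protection. In this species, for instance, ampR can appear useless on ampicillin agar although it works in broth and on carbenicillin agar at about 15–25 µg/ml. A new marker needs those alternatives tested before rejection.

Here there is no unproven combination. The parent demonstrates, on the same plate, that this gene protects this host against this dose. The isolate has therefore lost the parental resistance, and no analogue or broth titration is needed. Restreak it from the plain plate and record it as tetracycline-sensitive.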